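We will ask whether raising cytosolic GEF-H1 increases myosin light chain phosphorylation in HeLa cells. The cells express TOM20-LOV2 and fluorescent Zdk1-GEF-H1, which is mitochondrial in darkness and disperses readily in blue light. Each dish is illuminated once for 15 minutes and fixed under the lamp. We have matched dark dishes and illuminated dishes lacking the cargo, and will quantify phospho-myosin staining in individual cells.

The usual approach treats the light schedule as a stand-in for cargo location, which can fail after lights-off because plain TOM20-LOV2 tends to aggregate and recapture poorly. Our cells are fixed while still lit, so nothing depends on recapture, and the plain anchor is sufficient.

We will therefore keep it and proceed normally. We will confirm release, average background-subtracted staining within each dish, and compare lit with dark dishes across independent experiments. Dishes lacking cargo will control for light alone. No recovery screen or extra cells are needed.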